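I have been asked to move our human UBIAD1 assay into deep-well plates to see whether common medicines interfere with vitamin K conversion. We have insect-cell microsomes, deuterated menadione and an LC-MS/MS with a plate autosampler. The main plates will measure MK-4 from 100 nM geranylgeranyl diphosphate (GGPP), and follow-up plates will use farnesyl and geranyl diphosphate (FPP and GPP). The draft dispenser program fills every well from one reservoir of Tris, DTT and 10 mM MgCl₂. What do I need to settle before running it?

That single reservoir gives three donors the same magnesium. The supplement is customary for UbiA-family enzymes, but microsomal UBIAD1 makes the most MK-4 with none added, while its FPP and GPP reactions improve up to 30 mM. I would be suppressing my main signal before adding any medicine. Normalizing to vehicle wells would hide this, because they would be suppressed too.

I will dispense magnesium separately and run a pilot plate.

1. I will fill the reservoir with 100 mM Tris-HCl, pH 8.5, and 1 mM DTT, which is needed for detectable activity.
2. Each 1 mL reaction will get 5 µg microsomal protein, 100 nM deuterated menadione and 100 nM of one donor.
3. I will test every donor at 0, 0.1, 1, 10 and 30 mM added MgCl₂. Mock-infected microsomes and DTT-free wells should give little product.
4. After three hours at 37 °C, I will stop with ethanol, add internal standard, extract with hexane and quantify.
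5. For GGPP, I will calculate fractional loss as 1 − (rate with added Mg²⁺ / rate without), looking closely at 1 mM and below. If the FPP product rises while MK-4 falls, general enzyme damage is unlikely.
6. I will supplement the screening plates only where the pilot shows a gain, so the MK-4 plates will probably get none.
7. I will compare donors both in a shared buffer and at their own optima, stating the magnesium each time.

Microsomes carry residual magnesium, so I cannot call the reaction metal-independent without chelation and add-back. The reversal also has no proven mechanism, and findings vary between labs. Purified, desalted enzyme at 10 µM GGPP can be stimulated by magnesium and prefer pH 7.0. If we change the preparation or greatly raise the donor concentration, I will recheck pH and titrate from zero again.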